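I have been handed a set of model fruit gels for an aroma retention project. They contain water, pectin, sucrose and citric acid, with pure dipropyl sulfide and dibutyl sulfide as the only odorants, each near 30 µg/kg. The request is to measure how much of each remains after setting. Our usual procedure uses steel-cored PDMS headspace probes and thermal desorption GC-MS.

Sulfur compounds on a steel-cored probe make me pause when methanethiol is involved, because it can go undetected and polysulfide peaks may be inflated. Reports on that vary between labs, so a thiol-bearing sample would need its own check with a thiol-only spike. These gels, however, contain two stable sulfides and no thiol to lose or convert. The usual probe is adequate and often more repeatable than a film paired with a stir bar. I will extract for 120 minutes, calibrate in blank gel with an internal standard, and report retention.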